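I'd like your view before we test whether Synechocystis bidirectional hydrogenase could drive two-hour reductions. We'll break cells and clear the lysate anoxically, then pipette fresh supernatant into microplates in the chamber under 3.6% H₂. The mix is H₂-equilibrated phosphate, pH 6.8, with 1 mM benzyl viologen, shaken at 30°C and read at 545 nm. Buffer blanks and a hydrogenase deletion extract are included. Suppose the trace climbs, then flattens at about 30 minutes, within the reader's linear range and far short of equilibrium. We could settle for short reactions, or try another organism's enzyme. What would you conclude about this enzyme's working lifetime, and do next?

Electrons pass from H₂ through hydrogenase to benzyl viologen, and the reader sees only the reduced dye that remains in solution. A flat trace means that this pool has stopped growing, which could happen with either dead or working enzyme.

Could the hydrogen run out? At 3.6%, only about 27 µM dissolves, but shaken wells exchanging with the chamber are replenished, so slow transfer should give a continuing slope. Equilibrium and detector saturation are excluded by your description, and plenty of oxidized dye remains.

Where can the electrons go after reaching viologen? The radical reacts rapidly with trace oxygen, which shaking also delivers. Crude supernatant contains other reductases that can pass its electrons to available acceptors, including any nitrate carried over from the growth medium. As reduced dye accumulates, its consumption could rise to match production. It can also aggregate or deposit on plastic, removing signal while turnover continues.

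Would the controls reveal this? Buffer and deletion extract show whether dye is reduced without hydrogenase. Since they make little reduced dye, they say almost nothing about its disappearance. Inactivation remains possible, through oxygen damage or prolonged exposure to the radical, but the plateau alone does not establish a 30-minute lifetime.

Would the trace still flatten without the small molecules that came in with the supernatant? Desalting would remove carried-over acceptors and any small inhibitors while keeping the enzyme. That makes it a reasonable test, although following the electrons cannot tell us whether it would be enough.

Here the guidance is empirical. Desalting alone can prolong this enzyme's activity yet leave it fading before two hours, while also adding about 2.5 mM reduced glutathione to the extract can sustain it beyond that. The thiol possibly favors reactivation, but the mechanism is unsettled, and the evidence is too slight to guarantee the same benefit in your preparation.

I would keep this enzyme and compare untreated, desalted, and desalted-plus-glutathione portions of one extract. Work anoxically, loading 0.5 mL onto a 5 mL column equilibrated in phosphate and adding fresh glutathione afterward. Assay equal amounts of protein, low enough to stay within the linear range, and include deletion extract with glutathione as the background. The slopes between 120 and 150 minutes will show whether the treated preparation can support a two-hour reduction.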